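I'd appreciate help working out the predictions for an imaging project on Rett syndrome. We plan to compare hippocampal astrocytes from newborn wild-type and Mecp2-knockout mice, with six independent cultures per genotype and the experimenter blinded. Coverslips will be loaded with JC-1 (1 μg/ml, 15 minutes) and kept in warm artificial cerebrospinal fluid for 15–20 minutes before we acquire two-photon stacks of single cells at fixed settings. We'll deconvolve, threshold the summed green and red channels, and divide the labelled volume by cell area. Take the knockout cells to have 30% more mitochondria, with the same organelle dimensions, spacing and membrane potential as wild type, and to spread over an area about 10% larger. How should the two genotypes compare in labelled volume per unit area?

Let's start with what goes into the ratio. With organelles of the same size, 30% more mitochondria means 1.30 times the volume, and we divide that by 1.10 times the area. Now suppose we got a misleading result despite blinding and fixed settings. Working backwards, the step those precautions can't check is the conversion of fluorescence into volume, because a brighter mitochondrion looks bigger after thresholding.

Could one genotype load more JC-1? Uptake depends on membrane potential, which we've taken to be equal, and summing green and red reduces our sensitivity to the balance between monomers and aggregates. The bath supplies ample dye, so the extra mitochondria shouldn't appreciably dilute the label. Different efflux during the 15–20 minute wait is conceivable, but it would have to shrink the apparent volume of each knockout organelle by about 15% to erase the difference. Nothing here points to such a bias, and comparing the brightness of individual mitochondria in our stacks would reveal it.

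Could the processing do it instead? Mitochondria are near the resolution limit, especially axially, so we'll overestimate their absolute volume even after deconvolution. With identical dimensions, though, that inflation is shared and cancels between genotypes. Crowding could make blurred outlines overlap more in the knockout, but we've taken spacing to be the same, and merging neighbours affects total volume much less than it affects counts. Neither route is likely to move our comparison much.

So we expect 1.30 divided by 1.10, or about 1.18: knockout astrocytes should show roughly 18% more labelled volume per unit area than wild type. That reflects a real increase in mitochondrial content, partly offset by the larger footprint, and we should report volume per cell and cell area alongside it so that the underlying 30% remains visible.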